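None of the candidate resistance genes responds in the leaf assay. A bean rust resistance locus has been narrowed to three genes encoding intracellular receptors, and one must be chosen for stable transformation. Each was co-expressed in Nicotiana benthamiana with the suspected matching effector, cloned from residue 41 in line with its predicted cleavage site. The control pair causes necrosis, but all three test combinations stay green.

Most people first raise the Agrobacterium density or reclone the receptors. Neither restores residues missing from the effector construct that all three tests share. A 40-residue signal peptide is suspiciously long, and a slightly excessive deletion can eliminate recognition.

Obtain the effector's entire spliced coding sequence and consult a second predictor. In the original vector, build proteins starting at residues 1, 21, 26, 31 and 36, plus any alternative predicted start. Give each truncation a start codon and the native stop. If money is short, begin with residues 1 and 21. Do not rely on the intact protein alone, as a retained signal peptide prevents recognition of some effectors.

Test these and the old construct with each receptor and with none, keeping the control pair. Advance the gene on which reproducible necrosis depends, even if only one effector version works. Evidence for this fault comes from few effectors, so it may not explain your result. If the panel stays negative, try it in resistant and susceptible beans before dropping any gene.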